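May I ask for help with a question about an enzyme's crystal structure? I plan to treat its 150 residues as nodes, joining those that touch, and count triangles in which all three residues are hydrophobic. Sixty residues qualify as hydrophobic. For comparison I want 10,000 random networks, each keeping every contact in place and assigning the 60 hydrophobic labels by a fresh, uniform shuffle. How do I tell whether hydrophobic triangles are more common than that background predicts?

Build the background just as you propose, with a fresh shuffle of labels over the fixed contact map for every sample. One set of 10,000 will do.

Motif p-values can jump between runs when a directed transcription factor network is randomized by successive edge switches, probably because each sample resembles the one before it. Your contacts never move, and no shuffle depends on its predecessor, so your samples are independent. The fixed map also fixes the total number of connected three-residue subgraphs. Dividing by that total to get a concentration would rescale every count equally and give exactly the same p-value.

Here is the plan.

1. Apply your contact definition to the structure and list every set of three residues that all touch one another. Enter each triangle once. This list serves for the entire analysis.

2. Using the real labels, count the listed triangles with three hydrophobic members. This is your observed value.

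3. Choose 60 of the 150 positions uniformly without replacement, mark them hydrophobic, and count again. Do this 10,000 times, storing each result.

4. Let b be the number of shuffles whose count equals or exceeds the observed value. Calculate the one-sided p-value as (b + 1)/10,001.

5. Calculate the expected count. If the map contains T triangles, it is T × (60 × 59 × 58)/(150 × 149 × 148), or about 0.062T. Divide the observed count by this to get the fold enrichment.

In the paper, give the contact definition, the shuffling procedure, the observed and expected counts, and that single p-value. If it falls below your chosen significance level, conclude that hydrophobic residues form more triangles than random placement on this structure predicts.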